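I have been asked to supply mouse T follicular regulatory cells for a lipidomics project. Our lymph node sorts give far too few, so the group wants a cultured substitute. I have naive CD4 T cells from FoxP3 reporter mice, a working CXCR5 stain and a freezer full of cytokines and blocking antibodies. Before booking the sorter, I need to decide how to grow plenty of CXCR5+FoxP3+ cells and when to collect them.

My instinct is to make Tregs and then push CXCR5 with IL-6, IL-21 and anti-IL-2. But those additions erode culture-induced FoxP3, even though Tregs from immunised mice tolerate the two cytokines. TGF-β already induces both markers, and the cells' own IL-2 sustains FoxP3 while allowing CXCR5. Extra IL-2 would suppress CXCR5, so I will neither add nor block it.

I'll coat flat-bottom 96-well plates with anti-CD3 and anti-CD28 at 2 µg/mL each, then seed 4×10⁴ cells per well in 200 µL complete RPMI. My only supplements will be TGF-β, starting at 5 ng/mL, and anti-IFN-γ and anti-IL-4, starting at 10 µg/mL each, with doses titrated in a pilot. They must go in at seeding, because late TGF-β gives hardly any CXCR5.

I'll book the sorter for day 3.5, skip replating and budget for roughly 40% double-positives. For more material I'll add wells, since crowding probably changes IL-2 levels.

I should confirm FoxP3 intracellularly, as reporters can outlast it. Matching markers won't guarantee matching lipids, so I still need some freshly isolated Tfr cells for comparison.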